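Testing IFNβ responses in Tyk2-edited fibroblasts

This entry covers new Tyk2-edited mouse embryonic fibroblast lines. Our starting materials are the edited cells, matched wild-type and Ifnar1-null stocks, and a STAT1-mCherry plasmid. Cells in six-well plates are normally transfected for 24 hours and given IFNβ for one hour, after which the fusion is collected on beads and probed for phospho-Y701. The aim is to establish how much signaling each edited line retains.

1. **Base the verdict on untransfected cells wherever possible.** Blot their endogenous STAT1. Transiently overexpressed STAT1 can be phosphorylated without type I interferon signaling, which can conceal even a severalfold defect. Beads do not remove this signal, because it is on the fusion itself.

2. **Pilot any use of the fusion in wild-type and Ifnar1-null cells.** Null lanes are not guaranteed to be empty. Receptor-independent background rests on slim evidence from mouse fibroblasts, while tagged STAT1 can report signaling properly in human cells such as Huh-7 derivatives. The difference is unexplained, so only a local test will settle it.

3. **Titrate the plasmid toward endogenous STAT1 levels.** Keep total DNA constant with empty vector. Select a dose that leaves the nulls nearly clear and the wild type plainly inducible, or try weak stable or inducible expression. No safe threshold is known, and this remedy needs verifying.

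4. **Pair every treated well with an untreated one.** Do so for each genotype, including untransfected and vector-only controls. A stimulated band alone cannot show that IFNβ caused anything.

5. **Run input lysate and quantify both STAT1 species separately.** The fusion migrates more slowly. Native STAT1 may also be activated in transfected wild-type cultures, so it cannot replace the untransfected wells.

6. **Calculate induction.** Use (phospho-Y701 / total STAT1 with IFNβ) ÷ (phospho-Y701 / total STAT1 without IFNβ). Interpret the edited lines only if wild type is well above one and the nulls are near one or have no measurable signal.

7. **Identify the source of resting bands before blaming the DNA.** A band triggered by control plasmid and lost in the nulls points to secreted interferon. One that tracks STAT1 dose and remains in the nulls points to overexpression. If the latter persists, report only the results from step 1.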